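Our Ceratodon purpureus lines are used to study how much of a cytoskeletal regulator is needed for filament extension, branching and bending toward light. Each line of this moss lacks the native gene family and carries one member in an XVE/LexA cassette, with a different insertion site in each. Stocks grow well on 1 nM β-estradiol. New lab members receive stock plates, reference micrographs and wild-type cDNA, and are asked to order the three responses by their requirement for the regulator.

Good growth on just 1 nM is the telling detail, because it suggests that the transitions lie below the maintenance dose. A conventional series climbing from there could show only rescued plants.

1. Prepare 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM plates with matched solvent. This spacing matters most, because developmental states can be only twofold apart and tenfold dilutions would skip them.

2. Add 5 nM and 1 µM plates. Some lines need far more hormone for maximal induction, so never record a plateau or an unrescued trait without this pair. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM.

3. Make protoplasts from induced stocks, regenerate them for two days and transfer them to the plates. Null tissue may not yield protoplasts.

4. Confirm that colonies without hormone revert to the mutant form and that wild type is unchanged at every dose. These controls expose carryover and effects of estradiol itself.

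5. Measure cell shape and length at about five days, then branching and bending once wild type shows them clearly. Add liquid cultures where practical, since culture conditions can shift a threshold.

6. Rank responses by the lowest dose at which you see them. Transcript measurements near the RT-qPCR detection limit may not separate visibly different cultures.

7. Calculate transgene transcript abundance over the summed abundance of every family member in wild type. A transgene can exceed its native counterpart yet plateau below the family total. Strong overshoot can also impair growth, so check before giving sickly cultures more hormone.

8. Compare intermediate cultures with any partial knockouts. Similar defects support reading the series as graded gene activity.

9. Repeat for each line, recentring with twofold steps. Insertion site can change the response greatly, and these starting doses are borrowed from limited Physcomitrium work, so only your own plates can confirm them for Ceratodon.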